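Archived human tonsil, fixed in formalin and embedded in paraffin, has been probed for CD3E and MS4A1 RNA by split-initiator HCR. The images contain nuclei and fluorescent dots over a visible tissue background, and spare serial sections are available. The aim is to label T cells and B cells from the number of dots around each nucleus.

A dot appears wherever enough fluorescent material collects, whether or not a transcript put it there. Thus, approximately:

Observed dots = detected RNA dots + nonspecific hairpin dots + autofluorescent dots.

The first term needs polymers bright enough to exceed the background, which favors overnight growth. The second probably comes from spare hairpins adhering or polymerizing without an initiator, which a night at the customary 60 nM can encourage. Cutting the time sacrifices true brightness. That leaves concentration as the other variable to adjust, so retain 12 to 16 hours and try 6 nM per hairpin.

The stock volume is final concentration × final volume ÷ stock concentration. For 1,000 µL from 3 µM stocks, each hairpin contributes 6 × 1,000 ÷ 3,000 = 2 µL.

The sum also dictates the controls. Omitting probes leaves the last two terms, while omitting hairpins leaves only the third.

This reasoning cannot fix the optimum, and support for 6 nM comes from a single laboratory. Run 6, 20 and 60 nM with those controls, then adopt the lowest that preserves detection in follicles and T cell zones. The resulting counts serve for classification but are unvalidated as molecule numbers.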